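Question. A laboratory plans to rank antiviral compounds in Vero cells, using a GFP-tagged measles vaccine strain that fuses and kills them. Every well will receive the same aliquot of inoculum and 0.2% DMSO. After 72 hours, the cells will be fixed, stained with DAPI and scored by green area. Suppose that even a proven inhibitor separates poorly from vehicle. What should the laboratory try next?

Model answer. Uneven virus stocks would be most people's first suspect, but all wells share one aliquot. The weaker point is that a destructive process is being measured through a property of its victims.

When impairment weakens the signal used for detection, the most affected cells escape the count. Probes that bind T cell receptors, for example, can miss impaired T cells in tumours, probably because those cells have too few receptors or ones that bind too weakly.

Here, infection may have gone so far in vehicle wells that dying cells are no longer green. An inhibitor would leave fewer infected cells, but brighter ones, narrowing the gap and making active compounds seem useless. Attached, GFP-negative syncytia occur with mouse hepatitis virus, but for this measles assay they remain a hypothesis.

The next step is therefore to reanalyse the images, detecting syncytia from DAPI alone. Group closely spaced nuclei, and validate the cutoffs against hand-marked syncytia and uninfected wells of equal density. If the hypothesis is right, overlaying GFP should reveal dark clusters, especially in vehicle wells. Report syncytium count and area alongside GFP area and total nuclei. Since clustering cannot recover detached cells, also run a time course, and fix future plates no later than the GFP peak.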